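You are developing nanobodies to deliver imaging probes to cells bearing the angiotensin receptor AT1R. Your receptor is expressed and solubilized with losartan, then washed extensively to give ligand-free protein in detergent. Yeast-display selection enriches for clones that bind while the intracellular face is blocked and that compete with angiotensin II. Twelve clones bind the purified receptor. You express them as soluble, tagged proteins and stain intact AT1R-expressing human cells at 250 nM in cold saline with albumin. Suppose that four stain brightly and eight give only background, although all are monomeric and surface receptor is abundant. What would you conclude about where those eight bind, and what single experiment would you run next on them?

The tempting interpretation is that the eight recognize the cytoplasmic face, which detergent exposes and intact cells conceal. That sits poorly with their selection. They bound with that face blocked and competed with angiotensin II. Incomplete blocking and allosteric competition could let some through, but this explanation requires two thirds of the clones to have evaded a selection designed against them.

Routine failures are not much more persuasive. The proteins are monomeric, receptor is abundant, and four bright clones validate the staining procedure. Cold suppresses internalization. Weak affinity, native glycans or an epitope exposed only in detergent could explain individual failures, and these remain possible, but there is a more systematic difference between the two receptor preparations.

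The purified receptor was expressed and solubilized with losartan, whereas the stained cells never encountered it. "Ligand-free" is an inference from washing, with no measurement of occupancy given. Losartan is reversible and ought to wash out, but cold detergent preparations can retain hydrophobic ligands, and occupied receptor may survive purification better than empty receptor. Any carryover would affect both the selection and the confirmatory binding assay, so their agreement offers no reassurance.

A nanobody could sit over the extracellular vestibule, above losartan in its deep pocket, and require the drug or the conformation it stabilizes. Such a clone would still compete with the larger angiotensin peptide, pass the intracellular block, and fail on untreated cells. That fits every stated result and predicts a gain of staining, which permeabilizing the cells would not test.

The eight probably bind the extracellular face, and my leading explanation is that they need losartan-bound receptor. Carryover is unproven, and I am only moderately confident. Repeat the intact-cell staining with and without 10 µM losartan, maintained through the washes, including receptor-negative cells. Receptor-specific rescue would establish drug-dependent extracellular binding; do not classify these clones as intracellular binders on present evidence.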